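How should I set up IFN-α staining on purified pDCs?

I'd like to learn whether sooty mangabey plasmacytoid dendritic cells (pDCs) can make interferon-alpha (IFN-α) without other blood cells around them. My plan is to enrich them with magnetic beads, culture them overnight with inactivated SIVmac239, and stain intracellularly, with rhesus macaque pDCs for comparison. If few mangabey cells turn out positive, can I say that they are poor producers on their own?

You would first have to rule out your schedule, especially the time that purification takes. Mangabey pDCs seem to lose much of their responsiveness to SIV when stimulation comes a few hours after the draw. Adding brefeldin A late also seems to reduce detection in both species. Neither observation goes beyond anecdote, but the precautions are cheap.

1. Start isolating as soon as the blood arrives, and match handling times between species.
2. Save some unfractionated mononuclear cells. Stimulate one portion immediately and another alongside the purified cells, to help separate waiting from purification.
3. Use 3 µg/ml virus, with unstimulated wells and 10 µM CL097, a TLR7 agonist, as controls.
4. Add 10 µg/ml brefeldin A 2 hours after stimulation, and stain at 18 hours. In fresh unfractionated cultures, expect the virus to turn about 40% of mangabey pDCs and two-thirds of macaque pDCs positive.
5. Check the timing in your purified cells. Split draws from several animals per species between immediate and 4-hour-delayed processing, and block each at 2, 4 or 8 hours. A real improvement raises staining without raising background.
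6. If staining is weak, follow IFN-α mRNA over time. A strong rise demonstrates induction, though it doesn't prove that protein is made.

Why would a later block give less signal, when the response has had longer to develop? The cause hasn't been pinned down. Brefeldin A certainly cannot trap what has already been secreted, and mRNA in bulk mononuclear cells rises several hundredfold by 2 hours, fading sooner in mangabeys. A late block may therefore miss an early burst. Whether purified pDCs follow that time course is unknown.

Keep the early block if fresh cells lose signal with a later one. If only the hold matters, use your usual block time and speed up the preparation. Call the purified cells poor producers only if they stay weak across animals with prompt handling and the best block time.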